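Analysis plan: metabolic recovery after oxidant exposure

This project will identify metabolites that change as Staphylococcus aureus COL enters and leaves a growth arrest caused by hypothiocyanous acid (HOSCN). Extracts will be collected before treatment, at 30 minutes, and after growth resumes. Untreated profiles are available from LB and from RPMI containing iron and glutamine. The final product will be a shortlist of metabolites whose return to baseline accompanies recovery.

Every contrast requires a reversible arrest, so LB will be the primary medium. Although its low thiol content makes RPMI seem the better choice, COL barely slows there at 250 µM HOSCN. In LB, about 135–250 µM should halt growth for one to two hours.

Before extraction, we will quantify fresh, enzyme-free HOSCN and split three independent cultures at an OD540 of 0.5. Portions will receive 0, 95, 135, 175, or 250 µM in matched volumes and be followed for four hours. We will accept a dose, provisionally 175 µM, if the arrest extends beyond 30 minutes, viable counts stay at or above pretreatment values, and the normal growth rate returns.

Because evidence for the medium difference is narrow and its cause unknown, the top dose will also be tested in RPMI using the same batch. Inhibition confined to LB will be attributed to the medium. Failure in both will prompt a stock check.

We will then compare treated extracts with time-matched buffer controls and shortlist metabolites that shift during arrest and normalize afterward.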